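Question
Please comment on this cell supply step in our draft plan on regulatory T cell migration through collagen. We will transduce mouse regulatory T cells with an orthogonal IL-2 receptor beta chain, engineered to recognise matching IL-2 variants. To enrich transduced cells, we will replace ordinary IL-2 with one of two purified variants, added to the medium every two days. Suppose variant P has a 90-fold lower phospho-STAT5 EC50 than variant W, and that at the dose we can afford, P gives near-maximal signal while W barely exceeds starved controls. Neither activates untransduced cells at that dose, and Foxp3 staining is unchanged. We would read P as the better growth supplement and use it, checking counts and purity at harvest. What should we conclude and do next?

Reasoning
What you will eventually record is the number of viable, transduced regulatory T cells at harvest. To get there, the variant has to engage the receptor, keep signalling between feeds, and support survival and division while untransduced cells fall behind. Phospho-STAT5 reports only the beginning of that chain, so could P win there and still lose on growth?

The most plausible route is consumption. IL-2 is internalised and degraded with its receptor, and a tighter binder can disappear faster, so a weaker variant sometimes sustains growth better over two days. But that reversal needs the weaker variant to deliver a useful signal while it lasts. At the dose you can afford, W barely exceeds starvation even when fresh. P might fade before the next feed, but that would be a limit on its yield and would hardly make W the better supplement.

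Could P signal too strongly? Sustained stimulation can alter T cells, but regulatory T cells depend on STAT5 for survival and identity, and are routinely expanded in high concentrations of IL-2. Unchanged Foxp3 staining gives no hint of trouble. Cytokine exposure could influence later movement through collagen too, but if all the experimental groups come from the same supply, that history is shared.

Then there is purity. A more potent variant might reach the native receptor and rescue the cells you want to lose. You have tested that at the working dose and seen no activation. Nor are transduced cells likely to feed their neighbours, since regulatory T cells make very little IL-2. Some untransduced cells may linger, and your harvest purity measurement will show that directly, just as the counts will show disappointing expansion.

None of these gives me a credible reason to prefer W or to delay for a comparison. I am fairly confident that P is the better growth supplement at this dose, although the 90-fold potency difference does not predict the size of the yield advantage. Use P every two days and check counts and purity at harvest, as drafted.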